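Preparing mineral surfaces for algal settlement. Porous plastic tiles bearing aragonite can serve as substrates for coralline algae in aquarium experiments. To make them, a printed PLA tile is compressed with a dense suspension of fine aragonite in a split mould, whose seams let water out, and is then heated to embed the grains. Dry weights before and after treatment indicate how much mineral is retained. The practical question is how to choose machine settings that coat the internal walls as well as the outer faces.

Filling depends strongly on how quickly the plunger moves. A stroke at 1–5 mm/min seems careful, but tends to leave scant mineral, even where the grains would fit easily through the pores. The likely explanation is that the suspension loses water through the seams and stops flowing before it has penetrated. The final force gives no warning of this.

First find a load that a spare tile bears without yielding. Drive the plunger directly to it at 100–200 mm/min, reducing the stop threshold if the machine overshoots. Heat the tile, still buried in powder, slightly above the polymer's measured melting peak. After cooling, remove loose grains by sonicating in water for 30 minutes, and dry the tile. The mineral fraction is the increase in mass divided by the finished mass, and a section shows whether the inner walls are coated.

These speeds are a provisional guide drawn from a single system. For a new powder or mould, change only the speed and select a value on the plateau of mass gain.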